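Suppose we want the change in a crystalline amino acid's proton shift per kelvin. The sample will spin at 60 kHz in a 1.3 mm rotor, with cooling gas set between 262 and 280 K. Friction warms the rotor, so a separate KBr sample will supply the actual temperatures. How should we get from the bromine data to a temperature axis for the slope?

A slope is a shift change divided by a temperature span. Write a thermometer's reading as a + bT. The offset a cancels from the span, but b remains, dividing the slope by b. Absolute readings and spans therefore need separate tests.

Set points cannot supply those tests, because they describe the gas. We need a second reading of the rotor, and KBr offers both ⁷⁹Br T1 and shift. In a 1.3 mm probe at 700 MHz, these can differ by about 10 K, and T1's span can be roughly 1.5 times the shift's while matching the settings. Results vary between labs, so measure your own ratio.

Anchor the shift at a known temperature independently of T1, or agreement there is built in. Record both consecutively at three equilibrated settings, spinning slowly and at 60 kHz, then revisit the first for drift.

Agreement on both tests preserves your usual calibration. A conflict that survives checking references and fits requires a third reading: neat methanol under identical conditions, with T = 409.0 − 36.54Δ − 21.85Δ² (kelvin; Δ is the hydroxyl–methyl separation in ppm). Provisionally divide by the span it supports and disclose the conflict. If no pair agrees, report the range of slopes.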